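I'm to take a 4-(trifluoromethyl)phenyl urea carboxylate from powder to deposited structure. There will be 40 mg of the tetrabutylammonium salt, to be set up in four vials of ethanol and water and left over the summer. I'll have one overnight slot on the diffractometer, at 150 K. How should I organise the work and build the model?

The formula I'm given describes the powder, and a whole summer in solution separates that from the crystal. Unless something halts them, reactions carry on through any such gap, consuming the original and building up successors. I remember that NAD+ can climb in water extracts of blood spots even in a freezer, probably because enzymes remain active.

My vials will hold a basic salt and water for months. If they react, I could force the old formula onto a new molecule, and restraints might make it look respectable.

The particular danger is that this aryl CF₃ can end up as a carboxylic acid. Evidence is scant and the mechanism unsettled, but I must identify the group before calling it disordered. So I'll reserve some powder and keep every mother liquor. At harvest, I'll compare these and washed crystals by high-resolution negative electrospray, where the acid would be 23.998 Da lighter.

I'll initially leave the terminal atoms unassigned. Three peaks near 1.33 Å from the carbon, or a ring, would support CF₃. Two in a plane, about 123° apart, would mean carboxyl. In that event I'll refine the oxygens freely, locate the proton, recount the cations and deposit it under its new formula.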